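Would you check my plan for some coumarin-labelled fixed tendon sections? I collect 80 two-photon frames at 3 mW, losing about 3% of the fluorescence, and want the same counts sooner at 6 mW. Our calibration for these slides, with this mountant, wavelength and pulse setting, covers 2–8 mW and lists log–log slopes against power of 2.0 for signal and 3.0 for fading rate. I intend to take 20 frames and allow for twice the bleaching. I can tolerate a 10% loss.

Your plan is sound. The square-and-cube calculation misleads when its exponents are borrowed for a dye that behaves differently, such as fixed DAPI near 590 nm, whose bleaching exponent appears to be 2 or less. Your exponents come from your own preparation and cover both powers, so use them as they stand. Doubling power gives four times the signal and eight times the fading per frame. A quarter as many frames therefore doubles the dose, for a loss of about 6%. Go ahead with 20 frames at 6 mW.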